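Compensatory mutation is meant to prove that a bacterial small RNA pairs with a messenger: change one, then repair the match in the other. If the changed bases contact two sites, both needed, repairing one leaves a real interaction looking false.

Similarly, replacing all aromatic residues in TDP43's disordered segments prevents droplets and impairs splicing. Yet two of those residues support splicing separately, and changing only phenylalanines prevents droplets while largely sparing it. Each alteration breaks more than intended.

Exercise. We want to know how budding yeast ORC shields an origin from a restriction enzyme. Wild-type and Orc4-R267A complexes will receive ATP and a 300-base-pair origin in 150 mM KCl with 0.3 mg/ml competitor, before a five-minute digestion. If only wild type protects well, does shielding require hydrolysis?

Solution. One alteration carries the whole argument, and it may have a second effect. Origin binding here resembles the second RNA contact, or the residues' separate splicing job. An empty origin gets cut, so hydrolysis would be credited with protection that may only need occupancy.

The conclusion is unsafe. Although R267A footprints normally in gentler conditions, gel shifts in this buffer show that ATP strengthens wild-type binding about sevenfold and mutant binding not at all. The remedy here needs no further mutation. Compare wild type with ATP against wild type with ATPγS, which occupies origins similarly, and confirm that the enzyme cuts naked DNA in both. If protection persists with ATPγS, the mutant's failure cannot be assigned to lost hydrolysis.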